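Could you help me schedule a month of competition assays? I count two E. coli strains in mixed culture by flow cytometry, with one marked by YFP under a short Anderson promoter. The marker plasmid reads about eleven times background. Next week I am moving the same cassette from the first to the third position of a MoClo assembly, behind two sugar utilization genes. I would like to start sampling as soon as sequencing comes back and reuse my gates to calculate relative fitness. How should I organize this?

Measure the rebuilt marker before booking anything, because your fitness estimates depend on recognizing labeled cells. The move changes the four-base scar beside the promoter, within DNA that RNA polymerase touches. Even a perfectly sequenced cassette may become ten times weaker.

An f-fold drop takes brightness B to 1 + (B - 1)/f times background. Your eleven could become two, and marked cells falling outside the gate would be counted as competitors.

If the populations still separate cleanly, reset the gates and proceed. If they overlap, the simplest repair is to restore the original upstream junction. Failing that, use inverse PCR to place 36 random bases between scar and promoter, working in the dimmest context you will use. Read roughly two 96-well plates by cytometry, choose clones whose geometric means match your present marker, and retest and sequence them. Resist ordering one supposedly neutral spacer, since its effect is unpredictable too.

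Finally, check the complete plasmid, set gates using pure cultures, and only then fix the dates for the competitions.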